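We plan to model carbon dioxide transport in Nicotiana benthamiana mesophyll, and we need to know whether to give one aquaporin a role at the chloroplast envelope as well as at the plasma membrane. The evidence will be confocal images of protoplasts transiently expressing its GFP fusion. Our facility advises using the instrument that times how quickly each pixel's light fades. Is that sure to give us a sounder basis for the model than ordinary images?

Yes. Fluorescence lifetime imaging separates GFP from chloroplast background in these cells, down to a detection limit. The reason follows from what a pixel records.

With 488 nm excitation and 499–535 nm detection, its intensity is

I = G + B,

where G comes from GFP and B is background. It is tempting to set B to zero because chlorophyll emits red light and fills the organelle. However, these chloroplasts give green signal of their own, including a rim. An ordinary image can therefore show a ring when G is zero, and your model would gain an unsupported transport route.

Higher resolution leaves the rim in place. Subtracting the red channel assumes that B tracks chlorophyll, and nobody has tested whether chlorophyll is responsible.

Now excite with pulses and record when photons arrive. Approximating GFP by one exponential, and omitting the instrument response, gives

I(t) = A exp(−t/τ) + B(t).

Here τ is GFP's lifetime and A is its amplitude. The background decays differently, so you can look for the GFP term without knowing which pigment supplies the rest.

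1. On Leica's FAST FLIM, use a ×40 water objective (NA 1.1), 473 nm excitation, 493–550 nm detection and 10 line accumulations.
2. Obtain τ from clearly labeled plasma membrane, away from chloroplasts.
3. Examine the rim's decay for a component with that lifetime. This is the deciding measurement.
4. If you find one, use markers to establish whether it lies on the envelope or in adjacent cytosol or membranes.
5. If you find none, report no detectable envelope GFP, which leaves room for trace amounts.

Include the envelope route as an observed location only if the rim carries GFP's lifetime and lies on that membrane. Otherwise, build the model on the plasma membrane location.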